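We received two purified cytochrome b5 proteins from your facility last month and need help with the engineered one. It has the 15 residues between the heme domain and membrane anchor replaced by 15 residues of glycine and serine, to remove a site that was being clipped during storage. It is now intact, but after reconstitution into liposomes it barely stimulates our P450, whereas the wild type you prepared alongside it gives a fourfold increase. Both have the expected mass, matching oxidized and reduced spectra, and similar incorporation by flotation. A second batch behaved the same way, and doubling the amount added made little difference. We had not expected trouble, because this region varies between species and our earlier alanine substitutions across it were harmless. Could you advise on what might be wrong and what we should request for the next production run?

The likeliest problem is that the glycine and serine linker no longer positions the heme domain for productive contact with your P450. Matching the residue count does not preserve spacing: a flexible coil can fall short of an extended segment or reach farther than a helical one. It also lacks the native charges and membrane contacts. Alanine substitutions and species differences can preserve those overall properties, so your earlier results are compatible with this. Your other checks argue against misfolding, heme loss or a bad batch.

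A second possibility is improper anchor insertion, since flotation also detects loosely attached protein. Repeat it after a wash in 0.1 M sodium carbonate at pH 11.5, alongside wild type. Selective loss of the variant would favor trying detergent-assisted reconstitution, while equal retention points back to positioning.

For the next run, request the native linker with only two or three residues changed at the cleavage site, using alanine substitutions you know are tolerated. Intact mass analysis of an old, clipped sample should locate the cut. As backups, request two variants that each restore half of the native linker, plus a wild type control. Add glycine and serine linkers of about 9 and 22 residues, since failure at one length does not show that the native sequence is needed. Neither is sure to work, and the shorter is more promising if the segment is predicted to be helical. Compare stimulation and storage stability at small scale before ordering a full batch.

If clipping persists, wild type prepared with protease inhibitors and an extra purification step, then stored in single-use aliquots at minus 80 °C, is a practical fallback.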